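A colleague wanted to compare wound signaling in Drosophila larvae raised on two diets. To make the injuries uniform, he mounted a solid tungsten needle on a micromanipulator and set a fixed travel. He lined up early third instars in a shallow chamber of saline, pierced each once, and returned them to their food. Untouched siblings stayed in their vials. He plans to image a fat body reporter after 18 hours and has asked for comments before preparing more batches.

The saline is the part to change. A manipulator standardizes depth, but it still opens a pressurized animal, and in aqueous medium gut and fat body regularly push through the opening. Steadier handling cannot be relied on to stop this. He risks losing larvae and imaging fat body that has itself been torn.

He should keep the manipulator and pierce the larvae under 50 µL of mineral oil, on a pad of roughly eight parafilm sheets. A tip of around 1 µm should enter abdominal segment 7 or 8 from the side. The larvae should remain in oil on ice for ten minutes, then receive fresh food. The unwounded siblings need identical oil and cold exposure. He should reject animals with exposed organs and image wounded larvae only if the site has a melanized clot.

Oil's advantage has not been quantified, so he should try both media on his rig, scoring extrusion after chilling and survival a day later. If organs often emerge under oil, he should check that the site is submerged before adjusting needle travel.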